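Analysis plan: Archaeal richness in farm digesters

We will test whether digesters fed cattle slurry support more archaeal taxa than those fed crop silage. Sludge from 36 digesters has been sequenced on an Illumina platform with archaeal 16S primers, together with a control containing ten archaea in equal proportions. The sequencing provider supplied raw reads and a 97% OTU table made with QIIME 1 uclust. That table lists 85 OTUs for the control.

We will rebuild the table with UPARSE after discarding PhiX and other non-16S reads, since uclust tends to inflate richness. We will not force the control down to ten by increasing the abundance threshold. Its plentiful members would be unharmed while scarce sludge archaea disappeared.

After removing OTUs with fewer than three reads overall, we will provisionally require a summed count of at least 0.00005 × total reads. An analyst unaware of feedstock will list each library's richness at 0.001%, 0.005% and 0.02%. The middle value, a convention, will stand unless it excludes credible OTUs plentiful in a few digesters, in which case we will lower it.

The control will serve to diagnose faults. We will verify its ten members and examine surplus sequences piece by piece, reading mixed parentage as chimerism and matches to sludge libraries as probable contamination. A persisting several-fold excess will prompt contamination tracing and reprocessing with a denoiser.

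Feedstocks will be compared at equal rarefied depth under every threshold, with richness reported as a relative measure.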